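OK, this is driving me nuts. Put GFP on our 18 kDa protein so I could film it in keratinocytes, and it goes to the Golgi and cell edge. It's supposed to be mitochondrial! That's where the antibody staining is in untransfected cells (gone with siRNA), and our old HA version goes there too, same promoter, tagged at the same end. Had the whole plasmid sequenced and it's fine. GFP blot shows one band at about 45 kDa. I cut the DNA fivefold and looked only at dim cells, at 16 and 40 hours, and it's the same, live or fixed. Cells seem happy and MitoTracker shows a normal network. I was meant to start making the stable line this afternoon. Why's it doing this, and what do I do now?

Hold off on the stable line. GFP itself is probably disrupting targeting, since HA works at the same end. Its bulk can mask a targeting signal or hinder import. Golgi plus cell edge suggests the stranded protein is being palmitoylated, which overnight 2-bromopalmitate would roughly test.

Today, start moving GFP to the other end with a flexible linker, unless that end has a predicted presequence or tail anchor. In parallel, replace HA with the small GFP11 tag and supply GFP1-10 in the matching compartment (matrix-targeted for a matrix protein). If both fail, try an internal loop.

Test transiently against MitoTracker and the HA version, then make the line with whichever matches.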